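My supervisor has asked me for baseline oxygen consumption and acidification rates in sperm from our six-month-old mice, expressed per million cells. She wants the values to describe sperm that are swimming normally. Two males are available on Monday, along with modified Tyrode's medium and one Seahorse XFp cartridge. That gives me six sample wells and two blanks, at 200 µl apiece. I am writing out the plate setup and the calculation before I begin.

A rushed answer would be noisy and about 100 times too low. I would get it by loading the familiar million sperm and dividing by that million, when only 10,000 swimmers would be inside the 2 µl reading chamber.

Tethering would defeat her purpose, so I need about eight million per uncoated well. I will dispense 80 µl at 100 × 10⁶/ml, spin at 1,300 × g for one minute in each plate orientation, and resuspend in 200 µl of medium lacking HEPES and bicarbonate.

Forty million per ml sounds suffocating, but the oxygen drawn down in a three-minute reading returns during two minutes of mixing and one of waiting. I can expect steady rates for roughly 50 minutes. This load may not suit every strain, so I will inspect the raw oxygen trace for full recovery before averaging cycles three to six.

My denominator comes from mixing each finished well and counting a 10 µl sample. Assuming no settling, rate per million = measured rate × 10⁶ / (sperm per µl × 2 µl).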